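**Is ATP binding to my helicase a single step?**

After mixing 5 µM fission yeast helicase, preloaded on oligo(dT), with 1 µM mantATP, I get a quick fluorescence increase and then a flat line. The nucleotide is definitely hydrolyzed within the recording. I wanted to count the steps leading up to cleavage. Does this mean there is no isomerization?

A flat line can conceal one. Isomerization may add a little fluorescence while departing mantADP removes it at the same observed rate.

Check by measuring diphosphate binding to your helicase-DNA complex for several labels. Choose a hydrolyzable, fast-binding analog with product Kd comfortably below your enzyme concentration. At 5 µM enzyme, a Kd of 0.5 µM keeps roughly nine-tenths bound.

An emerging slow phase may track cleavage, as a rate-limiting isomerization would. To learn which leads, try that label on ATPγS. If the phase survives with no significant cleavage, isomerization probably precedes hydrolysis.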